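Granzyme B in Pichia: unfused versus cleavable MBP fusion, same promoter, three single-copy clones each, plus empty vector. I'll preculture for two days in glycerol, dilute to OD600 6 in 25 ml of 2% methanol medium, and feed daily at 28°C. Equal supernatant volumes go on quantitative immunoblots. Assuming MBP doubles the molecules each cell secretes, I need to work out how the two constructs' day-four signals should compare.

The MBP construct should give roughly twice the day-four granzyme B signal, with none from empty vector.

Equal supernatant volumes report secretion per cell multiplied by cell density over time, so could growth differences cancel the gain? The fusion cultures would need to average about half the biomass. That is unlikely for single-copy clones started at the same OD and given the same methanol feed.

An anti-granzyme B antibody reports molecules, so MBP's extra mass adds no signal. Cleavage during secretion releases one granzyme B per fusion, running alongside the unfused product. Add in any uncleaved band, roughly 40 kDa higher, and compare clone means within the blot's linear range.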